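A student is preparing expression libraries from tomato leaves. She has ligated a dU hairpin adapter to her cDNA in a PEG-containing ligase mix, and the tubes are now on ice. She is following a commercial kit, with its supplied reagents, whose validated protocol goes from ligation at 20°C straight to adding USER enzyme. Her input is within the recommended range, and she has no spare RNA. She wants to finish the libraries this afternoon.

Question 1. When does a hairpin ligation need purifying before it is cleaved?

Answer. It needs purifying when single-stranded cDNA has been ligated with T4 DNA ligase and PEG, heat-inactivated, and is to be opened with Thermolabile USER II. That mixture allows only about a tenth of the product to be cut, although free adapter cuts well in ligation buffer. A column followed by fresh buffer restores most cleavage for a small loss, with dU best placed in the stem.

Question 2. Does that describe these tomato samples?

Answer. It does not. Her ligation has not been heat-inactivated, and she is using the reagents and conditions for which direct addition was validated. Poor cleavage in a different workflow does not overturn that validation.

Question 3. What should she do next?

Answer. She should add the supplied USER enzyme directly to the ligation, incubate as the manual specifies, and continue with the kit's normal cleanup and PCR. An extra column beforehand would cost time and material with no expected benefit.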